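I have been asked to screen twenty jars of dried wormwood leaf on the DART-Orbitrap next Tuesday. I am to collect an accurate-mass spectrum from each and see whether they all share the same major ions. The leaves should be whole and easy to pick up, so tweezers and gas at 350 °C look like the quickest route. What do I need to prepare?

Being whole won't protect these leaves. At that temperature, wormwood held in tweezers gets heat-damaged and drops particles into the interface. I could lose the afternoon to cleaning, and ions left from one jar could make the next look more alike than it is.

I need filter-paper cones, which prevent the visible damage and contamination. I'll make each from a 7 cm disc of 80 g/m² paper, halved and halved again by folding, with 10 mg of leaf tucked into the point. I'll clamp it and set the holder's height stop so the point sits on the gas axis.

My settings will be positive mode, 3 L/min helium, a 3 cm gap, 350 °C and 50 V on the grid for 30 seconds. I expect poorer signal-to-noise for most ions, down to about a third at worst. I won't compensate by going beyond 400 °C or a minute, which may harm paper and leaf. I'll fold enough cones on Monday for all twenty jars, plus an empty one before and after each.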